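Dear colleague,

A response pushed to its maximum stops telling you how much lies in reserve.

In vascular muscle cells, a drug that opposes cyclic AMP signalling can seem inert against a full dose of stimulant, probably because the calcium response needs only a little active enzyme. Lower doses reveal that the cells have become severalfold less sensitive.

In prostate cancer cells under hormone blockade, silencing the androgen receptor postpones the clustering of RNA and protein during stress. Severe stress wipes out the difference, probably by making the receptor's support unnecessary. Either experiment, run only at full strength, gives a reproducible false negative. This brings me to your proposal.

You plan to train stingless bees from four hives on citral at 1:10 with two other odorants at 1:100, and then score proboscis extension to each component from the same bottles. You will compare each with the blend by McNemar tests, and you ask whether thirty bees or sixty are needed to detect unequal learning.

Your tests also use only full-strength inputs, and replication helps little when every condition is at the top of the scale. The odour is your stimulant, and a weaker memory is your lost sensitivity. Honeybees respond alike to unequally learnt components at these concentrations, probably because of such a ceiling. If your species does too, sixty bees would merely make the false tie more persuasive.

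Spend the effort on testing every component at 1:1000, tenfold below your weakest training level. Establish that other bees can learn and discriminate each there, and run a pilot, diluting further if all components still equal the blend. Then calculate your sample size from the pilot's paired responses at that dilution, with thirty bees as the minimum.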